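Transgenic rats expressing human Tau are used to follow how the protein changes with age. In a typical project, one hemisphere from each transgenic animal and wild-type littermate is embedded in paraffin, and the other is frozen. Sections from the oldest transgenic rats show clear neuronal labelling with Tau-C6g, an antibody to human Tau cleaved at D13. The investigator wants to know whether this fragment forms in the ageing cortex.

The usual approach is to score labelled neurons against a no-primary slide, but that control cannot reveal what the primary antibody binds. Tau-C6g stains paraffin sections of wild-type mouse brain, which lacks its epitope. The evidence is limited to one protocol, so check rat tissue directly: trust staining only if epitope-free brain is blank and preadsorption with cleaved Tau removes the signal.

A denaturing western blot is the better readout because it separates proteins by size. Prepare a standard by incubating about 200 ng of recombinant human Tau with 330 ng of active Caspase-6 at 37°C for one and four hours. Run it beside undigested Tau and about 20 µg of each cortical lysate, including epitope-free brain. Probe at a Tau-C6g dilution that detects digested but not intact Tau.

A positive sample has a Tau-sized band absent from both negative controls. A sample without one remains unresolved, since the antibody can miss cleaved brain-derived Tau even when the standard works. Its ability to detect cleavage that occurred in vivo is unproven.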